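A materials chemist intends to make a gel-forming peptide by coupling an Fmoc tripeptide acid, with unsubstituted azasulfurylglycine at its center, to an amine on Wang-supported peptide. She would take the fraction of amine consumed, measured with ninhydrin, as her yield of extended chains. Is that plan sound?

Any acylation removes an amine, so:

amine consumed = intact chains + wrongly acylated chains.

Her estimate requires the last term to be small. Yet such a fragment can attach mainly its N-terminal residue. That is known from just one Rink resin system, making it a risk here.

The failure requires an unsubstituted sulfonyl-bound hydrazide nitrogen, so blocking that position before activation permits intact coupling. The two products differ in mass, so LC-MS distinguishes them.

She should therefore protect that nitrogen using Fmoc-OSu, with Alloc on the N-terminus, then couple and judge a cleaved sample by LC-MS.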